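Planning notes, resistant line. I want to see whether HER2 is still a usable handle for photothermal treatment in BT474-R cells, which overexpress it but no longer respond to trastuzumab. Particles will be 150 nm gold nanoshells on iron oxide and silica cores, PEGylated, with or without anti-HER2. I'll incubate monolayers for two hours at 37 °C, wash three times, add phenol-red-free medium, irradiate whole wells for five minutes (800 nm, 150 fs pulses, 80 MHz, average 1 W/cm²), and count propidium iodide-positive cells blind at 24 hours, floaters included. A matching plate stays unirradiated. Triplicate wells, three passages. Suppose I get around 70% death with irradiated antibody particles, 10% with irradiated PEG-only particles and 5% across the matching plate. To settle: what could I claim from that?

HER2-directed heating relies on an accessible surface receptor and on cells being vulnerable to heat. It doesn't need the growth inhibition seen in trastuzumab-sensitive lines. Resistance could matter if it masked or removed the epitope, but that would erase the advantage of antibody particles, and your 70% against 10% would show that ample binding remains.

Nanoshell heating is usually done with continuous light, so I also considered whether your pulses could kill directly. Each delivers only about 12 nJ/cm², peaking at roughly 80 kW/cm², many orders of magnitude below optical breakdown. At 80 MHz, the beam effectively acts as a continuous heater. Your irradiated PEG-only wells receive the same light and limit any such damage to about five percentage points, against a 60-point effect.

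The remaining question is how local the killing is. At this intensity, individual particles barely warm, so heating comes collectively from particles retained across the well and spreads far beyond one cell. That leaves your comparison intact, although it wouldn't show that adjacent HER2-negative cells are spared.

You could claim that anti-HER2 nanoshells enable substantial, light-dependent killing of trastuzumab-resistant BT474-R cells in vitro, far exceeding PEG-only particles, with little toxicity in the dark. That supports HER2 remaining a usable photothermal handle under these conditions. An isotype-conjugated particle or a free-antibody block would formally assign the retention to HER2, which is already the likeliest explanation.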